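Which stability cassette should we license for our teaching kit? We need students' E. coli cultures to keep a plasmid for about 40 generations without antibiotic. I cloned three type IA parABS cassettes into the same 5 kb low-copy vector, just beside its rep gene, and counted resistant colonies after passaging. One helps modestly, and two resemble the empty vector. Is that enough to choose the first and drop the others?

What stands out is that each parS sits right beside rep. Type IA ParB spreads outward from parS and can shut down adjacent genes, so your ranking may reflect which cassette disturbs replication least. You could be discarding the best one. Adding terminators won't help, and spacers are a gamble.

Before choosing, rebuild each complete cassette, including its promoter and parS, between two symmetric, high-affinity lac operators. Leave the origin, rep, marker and any reporter outside. Then add lacIq to the plasmid itself. Don't skip this because your strain has lacI: the host's supply may be too small to maintain the blockade. Keep IPTG and lactose out of the medium, including in the kit.

Test each cassette and the empty vector with and without lacIq, using three independent cultures. Score the plasmid-bearing fraction of colonies from nonselective plates at 0, 20 and 40 generations, and check copy number by qPCR. This remedy hasn't been widely tested, so retain those controls. Choose by retention at generation 40 against the matched, rapidly lost empty vector.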